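Why would an effect survive the loss of its supposed cause?

A bacterial mutant may recover a trait when a replacement gene is induced with sugar, yet recover just as well with sugar and no gene. Galactose probably offers a metabolic detour, while arabinose's action is unexplained.

A transporter in charged lipid vesicles may start working when calcium is added to low-salt buffer, even with its calcium sensor deleted. The ions probably stabilise the membrane. In both cases the trigger acts by a second route, which shows only when the trigger is kept and its intended target removed.

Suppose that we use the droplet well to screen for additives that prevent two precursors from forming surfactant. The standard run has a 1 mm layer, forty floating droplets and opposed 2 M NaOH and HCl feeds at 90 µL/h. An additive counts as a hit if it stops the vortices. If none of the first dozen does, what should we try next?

The feeds are our trigger, like the sugar or calcium, and the surfactant is their intended target. If they also move the liquid directly, even a perfect blocker will be rejected, and higher doses won't help.

Molar feeds can indeed drive paired vortices here without surfactant, possibly through buoyancy. Flow away from the base does not establish Marangoni driving, whereas clustering requires surfactant formation.

1. Omit each precursor in turn, keeping feeds, rate and depth unchanged. These runs show what complete blocking should look like.
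2. Map circulation over about two minutes, and record clustering separately.
3. Rescore the additives against those runs, and follow up any that abolish clustering, even if the vortices continue.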